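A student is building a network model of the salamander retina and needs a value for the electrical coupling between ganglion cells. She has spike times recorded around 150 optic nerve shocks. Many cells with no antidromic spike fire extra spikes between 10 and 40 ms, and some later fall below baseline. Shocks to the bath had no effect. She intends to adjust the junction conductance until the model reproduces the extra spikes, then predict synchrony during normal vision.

**1. What would a quick fit get wrong?**

It could greatly inflate the conductance, and therefore the predicted synchrony, by crediting every extra spike to junctions. Shocking the nerve may itself make cells briefly more excitable. Neither ineffective bath shocks nor missing antidromic spikes rule that out.

**2. What must she measure before fitting?**

She should record the same cells before and during 100 µM meclofenamic acid, choosing cells above 1 Hz so that decreases are visible. She should compare early and late rates separately with the 320 ms before each shock. Losing the late suppression confirms that this gap-junction blocker acted. Any excitation that remains, which may be nearly all of it, must not be fitted as coupling.

**3. What can constrain the model instead?**

Correlations recorded without shocks remain useful. Suppression supports a pathway through coupled inhibitory amacrine cells if it also disappears, in a separate test, in 100 µM picrotoxin with 1 µM strychnine. Any intrinsic excitability term should be provisional, since partial blockade, chemical excitation and efferents have not been excluded.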